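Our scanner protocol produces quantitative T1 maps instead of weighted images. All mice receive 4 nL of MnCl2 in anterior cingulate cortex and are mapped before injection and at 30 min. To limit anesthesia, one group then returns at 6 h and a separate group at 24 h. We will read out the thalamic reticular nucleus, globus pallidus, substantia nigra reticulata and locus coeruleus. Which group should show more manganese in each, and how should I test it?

Expect the 6 h group to lead in the reticular nucleus and locus coeruleus, and the 24 h group in the pallidum and nigra.

Assigning the most remote nucleus to the later group would probably get it backward. With transport near 5 mm/h, even an 8 mm trip ends hours before either group returns. Thereafter the cortical supply drains away, and directly supplied nuclei lose signal. Nuclei fed by a well-loaded striatum can go on accumulating, perhaps transsynaptically. Changing the readout does not alter this biology.

Register the maps and convert them to R1 = 1/T1, which rises roughly linearly with manganese concentration. In small bilateral regions, calculate ΔR1 = R1(t) − R1(30 min) for each mouse. Average the sides and compare the groups with an unpaired test, since each mouse supplies only one delayed value.

Check that injection positions match between groups, that cortical R1 has largely recovered at 24 h, and that ventricular signal is not contaminating the locus coeruleus. These directions are not widely replicated, so test them two-sided.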